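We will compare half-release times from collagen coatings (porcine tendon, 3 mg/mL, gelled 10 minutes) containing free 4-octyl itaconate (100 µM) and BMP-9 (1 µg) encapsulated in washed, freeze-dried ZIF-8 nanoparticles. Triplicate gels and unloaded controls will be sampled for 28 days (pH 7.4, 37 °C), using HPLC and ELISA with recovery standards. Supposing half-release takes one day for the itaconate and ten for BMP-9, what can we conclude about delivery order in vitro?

I first ask what each assay sees. HPLC measures dissolved 4-octyl itaconate, while ELISA measures antibody-accessible BMP-9. Could BMP-9 escape early but go unseen through adsorption or zinc interference? Recovery standards should expose losses that large, and unloaded gels cover background signal. A constant proportional loss would also leave an early plateau looking early. Protein still inside shed particles could be missed, but I wouldn't count that as available yet.

I also wonder about pH, since acid dissolves ZIF-8 and can loosen collagen. However, both cargoes are compared at the same, physiologically sensible pH of 7.4. BMP-9 release would have to accelerate about tenfold just to draw level, and even freed protein should diffuse through collagen more slowly than the small, unencapsulated itaconate. Different conditions could narrow the gap, but reversal is unlikely.

I conclude that the coating delivers sequentially under these in vitro conditions, with itaconate reaching half-release about nine days before BMP-9. The profiles can overlap, so this means mainly early itaconate followed by more sustained BMP-9.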